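When does subtracting a control remove the answer?

Geochemists estimate weathering products by subtracting what can be extracted from fresh crushed rock. Yet fresh rock can yield more than weathered rock, probably because crushing creates reactive surfaces, so the estimate can turn negative.

Immunologists tracking cells in collagen use evenly added attractant as a directionless control. Cells can still drift outward, possibly because collagen binds attractant and leaves a gradient, so subtraction understates directed movement.

Both baselines contain some of the signal being sought.

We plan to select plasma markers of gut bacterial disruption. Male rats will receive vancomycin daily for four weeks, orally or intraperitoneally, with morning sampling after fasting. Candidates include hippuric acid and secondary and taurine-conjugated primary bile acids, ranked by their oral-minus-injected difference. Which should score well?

Here too, the reference is treated, and whatever it shares with the test cancels.

| Reference | Signal understated |
|---|---|
| Fresh rock | New minerals |
| Even attractant | Directed movement |
| Injected rats | Metabolite responses |

Expect secondary bile acids and hippuric acid to be undervalued. Despite mainly renal clearance, repeated intraperitoneal vancomycin lowers both, possibly by entering the gut through bile. Taurine-conjugated primary bile acids should score better, since they rise clearly only with the oral route for this drug. Their failure to rise does not prove an undisturbed gut.

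Rank candidates against each route's own vehicle group instead, and measure fecal drug and community composition in both arms.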